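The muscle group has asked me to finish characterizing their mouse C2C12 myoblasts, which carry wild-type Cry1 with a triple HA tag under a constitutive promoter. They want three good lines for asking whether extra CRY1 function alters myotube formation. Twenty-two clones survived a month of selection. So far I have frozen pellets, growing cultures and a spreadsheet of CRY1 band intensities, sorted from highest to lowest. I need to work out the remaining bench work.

Starting at the top of that spreadsheet would be easy, but I could lose good lines. Myoblasts have the clock loop, so added CRY1 will inhibit CLOCK-BMAL1 and cut production of both native CRY1 and the PER proteins that keep it stable. A clone could have ten times the message, repress its targets well, and still hold less CRY1 than its parent. All twenty-two stay in for now.

1. I will grow clones, parental cells and, if available, empty-vector cells as matched, subconfluent monolayers, since culture format can itself shift CRY1.
2. I will blot for HA. Any full-length band passes, even a faint one.
3. I will run equal loads far enough to separate tagged from native CRY1, probe with anti-CRY1, and expose for signals at or below parental strength. I will record both bands and their sum, with no minimum. A weaker native band would suggest repression.
4. I will measure Dbp mRNA in every HA-positive clone. My reference will be Tbp, because CRY can repress glycolysis and that makes Gapdh unsafe. ΔCt is Dbp Ct minus Tbp Ct, ΔΔCt is clone ΔCt minus parental ΔCt, and relative expression is 2^(−ΔΔCt).
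5. I will blot for PER1 and PER2, which should drop, and BMAL1, which should climb.
6. Wherever summed CRY1 is low, I will measure total Cry1 mRNA to look for silencing and check whether the tag could hide the antibody's epitope.
7. I will rank by repeatable Dbp repression and fit to the loop pattern, taking cutoffs from the spread of my controls. Clones without tagged protein or a target response go. Myotube formation gets no say, since it is the outcome.

Support for a fall in total protein is thin, and faster degradation remains a proposed explanation. I will see whether my independent clones agree, and hand over the best three as lines with increased CRY1 activity.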